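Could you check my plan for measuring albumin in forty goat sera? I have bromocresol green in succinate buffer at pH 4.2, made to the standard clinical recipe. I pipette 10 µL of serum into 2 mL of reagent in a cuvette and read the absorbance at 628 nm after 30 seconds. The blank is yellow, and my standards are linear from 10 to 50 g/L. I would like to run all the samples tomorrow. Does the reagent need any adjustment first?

Keep the reagent as it is. The conventional pH can cost sensitivity when this dye and its buffer are dried on filter paper, where starting about one unit higher often helps. Your reaction takes place in a cuvette, with a large excess of liquid buffer setting the pH, which is what the recipe was designed for. Stay at pH 4.2, zero on the reagent blank and keep the reading time constant. Run standards and a control serum alongside the samples, and dilute and repeat any that exceed your top standard.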